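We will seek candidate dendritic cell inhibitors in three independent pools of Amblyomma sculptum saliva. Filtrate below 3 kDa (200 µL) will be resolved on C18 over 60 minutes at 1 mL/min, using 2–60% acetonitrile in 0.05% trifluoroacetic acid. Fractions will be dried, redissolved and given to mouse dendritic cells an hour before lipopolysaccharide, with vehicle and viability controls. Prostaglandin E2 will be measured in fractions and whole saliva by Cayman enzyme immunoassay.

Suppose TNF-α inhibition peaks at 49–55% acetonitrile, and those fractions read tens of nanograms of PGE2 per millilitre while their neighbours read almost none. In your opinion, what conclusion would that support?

The immunoassay compares fractions with clean PGE2 standards, so the first question is whether something else in them could mimic PGE2. Prostaglandin D2 has the same mass and elutes nearby, but its ring ketone and hydroxyl are interchanged, which PGE2 antibodies discriminate well. With cross-reactivity well below 1%, these readings would require micrograms per millilitre or more of PGD2. That is implausible, whereas PGE2 is an established constituent of hard tick saliva.

Solvent also differs between fractions and standards, and because acetonitrile rises along the gradient, its effect would not simply cancel against one blank. However, drying removes it and most of the trifluoroacetic acid. Any residual interference should vary smoothly, so nearly blank neighbours on both sides argue strongly against it. The assay should use the dried, redissolved material.

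A co-eluting inhibitor remains possible, since the window spans about six minutes. Yet tens of nanograms per millilitre is roughly 30–300 nM PGE2, which even after tenfold dilution into culture can suppress TNF-α through EP2 and EP4 receptors. No second molecule is needed to explain the activity, and retention on C18 fits a small lipid.

With viability preserved, the result would support PGE2 as the likely principal TNF-α inhibitor in the fraction of saliva below 3 kDa. It would not exclude larger inhibitors in whole saliva. Mass spectrometry against an authentic standard would confirm identity, and EP2/EP4 blockade with a concentration-matched PGE2 comparison would show how much of the inhibition it explains.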